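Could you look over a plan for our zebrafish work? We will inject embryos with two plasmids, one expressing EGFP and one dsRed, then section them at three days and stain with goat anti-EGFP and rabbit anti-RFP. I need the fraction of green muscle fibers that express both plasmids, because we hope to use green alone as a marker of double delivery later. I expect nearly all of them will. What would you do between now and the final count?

Start by finding out what your stain does to a fiber that has only EGFP. In fixed mouse cortical cultures, one goat anti-EGFP and rabbit anti-RFP combination makes EGFP-only cells look double-positive. Your antibodies may behave perfectly well in fish sections, but if they did the same thing, you would see just the near-complete overlap you expect and would have little reason to question it.

1. Inject two extra groups of embryos, one with only the EGFP plasmid and one with only the dsRed plasmid. Fix and section them as you will the experimental fish.

2. Stain both groups with both primaries and both secondaries. The EGFP-only sections must receive the red reagents too, since this is the test that matters most.

3. Image them at the laser power, gain and exposure you will use for counting. Look for red in the EGFP-only fibers, and confirm that dsRed-only fibers are detected cleanly. Good dsRed-only sections cannot clear the stain by themselves, because in the affected cultures dsRed cells stay red-only.

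4. If the EGFP-only fibers are red, move to a different antibody combination. Exchanging just the anti-RFP might leave the problem in place, so put the entire new set through steps 2 and 3, then stain fresh experimental sections.

5. If you have no other antibodies, I would first try native dsRed fluorescence in spare sections with no red immunostaining. Run the same controls, and make sure that dim dsRed fibers are still visible.

Do not try to rescue a failed stain by calling every green fiber EGFP-only. That sort of scoring is workable only when a cell can carry just one reporter, and it cannot measure double delivery.

Once both controls pass, divide the number of double-positive fibers by the number of green fibers. Set up the two single-plasmid groups with your next injection, and hold the count until you have examined them.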